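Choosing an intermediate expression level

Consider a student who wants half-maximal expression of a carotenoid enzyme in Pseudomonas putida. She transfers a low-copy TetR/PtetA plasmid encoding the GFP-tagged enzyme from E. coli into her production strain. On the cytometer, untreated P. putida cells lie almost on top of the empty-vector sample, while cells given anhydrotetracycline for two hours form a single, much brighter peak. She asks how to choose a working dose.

Rejecting this plasmid because of its name would waste a working switch. A TetR/PtetA cassette regulated in E. coli can indeed be almost constitutive in P. putida, notably on pSEVA221 in the EM42 lineage. However, that evidence is limited and outcomes differ among laboratories, so each construct needs checking. Her untreated cells are dark and her induced cells are bright, which supplies that check. She should titrate normally, subtract the empty-vector median from each reading, and select the dose giving half the maximal corrected signal, confirming that the cells still form one peak.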